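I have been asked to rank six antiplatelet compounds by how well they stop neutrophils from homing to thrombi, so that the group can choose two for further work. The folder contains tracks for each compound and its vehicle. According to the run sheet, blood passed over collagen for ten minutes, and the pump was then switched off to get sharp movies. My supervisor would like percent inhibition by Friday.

Percent inhibition needs a vehicle response to divide by, and I doubt I have one. Healthy neutrophils slow down and lose their upstream preference when flow stops. The likely reason is that thrombi need arriving platelets to keep signaling, and flow to carry the signal downstream. With these movies I could be ranking noise.

I will plot the vehicle step angles to check, then book new runs with the pump left on. Our collagen channels measure 2 × 0.1 mm, so at 100 s⁻¹, Q = γwh²/6 gives 20 µL/min. Ten minutes of growth and twenty of filming require 0.6 mL of fresh hirudinated blood, plus dead volume. Putting DiOC6 and Hoechst into the blood lets me image while it flows.

My score will be the fraction of crawling steps directed upstream, minus one half. Once vehicle scores are clearly positive, I can calculate inhibition for each donor as 100 × (1 − treated/vehicle). Speed cannot substitute, because platelet inhibitors can abolish direction without slowing cells. I will also outline thrombi over time to see which compounds reduce growth.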